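## Cell preparation can set a GTPase sensor's baseline

An activity sensor in adherent cells can read very differently once the cells are harvested for measurement. In HEK293T cells, an overexpressed wild-type Förster resonance energy transfer (FRET) sensor for the small GTPase TC10 reads nearly fully active in fixed, attached monolayers. In cells that are serum-starved, trypsinized and chilled for reading in a cuvette, it reads at baseline.

This matters when you screen regulators by co-expression. A signal at its floor cannot fall, so in these suspensions real inactivators (GTPase-activating proteins, GAPs) would look ineffective. Conversely, the high signal in attached cells leaves little room to detect activators (guanine nucleotide exchange factors, GEFs).

Loss of adhesion is the likely reason for the drop, although serum starvation could also explain it. Treat each preparation as a whole, including its serum history and temperature.

## Attached cells for GAPs, starved suspensions for GEFs

For GAPs, a workable approach is to grow cells on poly-L-lysine-coated plates and fix them in place, without starvation, 48 hours after transfection. Use 1.0% formaldehyde in phosphate-buffered saline (PBS) for 15 minutes, wash twice with PBS and read immediately in the plate. Look for a lower acceptor/donor emission ratio than with sensor alone. p50RhoGAP lowers the TC10 signal under these conditions and can serve as a positive control.

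For GEFs, a workable approach is to serum-starve cells for 6 hours in medium containing 2.0% bovine serum albumin, starting 48 hours after transfection. Wash with PBS, trypsinize briefly, resuspend in cold PBS and hold the unfixed suspension on ice until reading. Look for a rise over identically prepared cells expressing sensor alone. Several GEFs raise the TC10 signal this way, but one that needs adhesion or serum could be missed.

## Choosing a preparation for your sensor

Whether other sensors or cell lines show this drop isn't established. Before screening with them, compare the wild-type sensor in the two preparations, each alongside identically handled constitutively active and inactive mutant sensors to mark the ceiling and floor. Cuvette measurements remain reasonable for GAPs if the suspended wild-type signal stays well above the floor.

By default, measure GAPs in attached, unstarved cells, and screen TC10 GEFs in starved, trypsinized, chilled suspensions.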